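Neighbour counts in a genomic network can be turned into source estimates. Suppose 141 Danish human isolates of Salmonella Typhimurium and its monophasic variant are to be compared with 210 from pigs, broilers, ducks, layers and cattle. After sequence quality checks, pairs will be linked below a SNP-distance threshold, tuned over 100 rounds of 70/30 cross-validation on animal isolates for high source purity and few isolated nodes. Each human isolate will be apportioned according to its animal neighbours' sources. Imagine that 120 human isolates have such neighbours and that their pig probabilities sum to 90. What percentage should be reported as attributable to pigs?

Your pig probabilities add up to 90 expected cases, so the main issue is the denominator. Dividing by the 120 linked isolates gives 75%, while dividing by all 141 gives 63.8%. Applying 75% to everyone would assume that the 21 unlinked isolates have the same source mix, although they may reflect travel, imported food or unsampled reservoirs. That gap of 11 percentage points is worth keeping visible.

You might also wonder whether allele distances would blame different sources. They could change some borderline links, but within these closely related Salmonella, SNP and allele distances generally identify similar clusters, and your threshold is tuned to the metric you use. Moving the estimate by ten points would require a net reassignment of about 14 isolates, which seems unlikely from that choice alone.

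I would report about 64% of all human isolates as attributed to pigs (90/141), 21% to the other sampled sources (30/141), and 15% as unattributed (21/141). Alongside that, state that pigs account for 75% of the isolates that could be attributed, with both figures being model estimates based on your animal collection.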